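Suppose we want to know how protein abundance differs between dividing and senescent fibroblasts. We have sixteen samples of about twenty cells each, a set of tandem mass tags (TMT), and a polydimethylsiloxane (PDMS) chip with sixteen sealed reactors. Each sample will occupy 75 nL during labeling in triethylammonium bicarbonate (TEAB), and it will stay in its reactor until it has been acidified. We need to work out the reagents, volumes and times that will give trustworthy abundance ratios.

Reporter intensities arise when peptide amines react with a sample's tag and those peptides reach the spectrometer. Reliable ratios therefore require thorough labeling, no active tag at pooling, and unobstructed recovery.

Thorough labeling determines the preparation. Albumin would contribute competing amines, so coat with 0.01% dodecyl maltoside for an hour, rinse, and dry. Leave out protease inhibitors so that digestion proceeds well. Because PDMS loses neat acetonitrile rapidly, label for an hour with TMT just made up in 10% acetonitrile and 100 mM TEAB.

The other two requirements determine the central choice, the quencher. Hydroxylamine inactivates the tag but endangers recovery, because adding formic acid afterward in PDMS can create bubbles and darken channels. Tris also inactivates the tag, through its primary amine, and leaves the chambers clear. It does so with TEAB present, so bicarbonate alone does not explain the bubbles. We therefore choose Tris at pH 8.

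Adding a volume x of stock at concentration S to a volume V gives a target concentration C when Sx = C(V + x). It follows that x = VC/(S − C).

For 50 mM Tris from a 200 mM stock, x = 75 × 50/150 = 25 nL. Mixing may take 20 minutes, longer than an entire tube quench, so shake for one hour.

For 5% formic acid from a 10% stock, x = 100 × 5/5 = 100 nL. Each reactor must thus hold 200 nL. Incubate for 55 minutes at 40 °C if acid-cleavable surfactant is present, then pool and desalt on C18.

The quencher choice rests on qualitative observation with no proven mechanism, so test each requirement. For labeling, search with variable TMT and count fully tagged matches. For quenching, add unlabeled peptide after Tris, increasing time or concentration if it reacts. For clear channels, photograph a blank run, and trace any bubbling or darkening by omitting quencher and TEAB separately.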